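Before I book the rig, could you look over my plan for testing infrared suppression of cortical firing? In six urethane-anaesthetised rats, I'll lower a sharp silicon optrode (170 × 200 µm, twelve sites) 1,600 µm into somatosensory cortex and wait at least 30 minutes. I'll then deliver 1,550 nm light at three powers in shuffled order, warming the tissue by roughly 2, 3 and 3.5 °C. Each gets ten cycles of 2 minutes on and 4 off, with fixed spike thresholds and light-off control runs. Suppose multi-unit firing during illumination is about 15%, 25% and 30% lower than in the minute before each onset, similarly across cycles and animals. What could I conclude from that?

My first question is whether dying neurons could produce this pattern. A shank this size will injure some cells, but that loss affects both the illuminated period and the minute before it. Cumulative heat damage would give a falling baseline, and dead cells cannot return to be suppressed again. Losing 15–30% permanently on each cycle would leave only about 3–20% of the activity after ten cycles. Similar dips throughout, graded by shuffled power, are very hard to explain that way. Warming by 2–3.5 °C for two minutes is also a mild thermal dose, especially as exposed cortex usually sits below core temperature.

I then ask what threshold counting assumes. It was developed for tissue at steady temperature, where spike shape and noise stay constant, and here I am deliberately changing temperature. Warmer spikes become briefer and can become smaller, so marginal ones could slip below threshold. As a rough estimate, explaining a whole 30% loss would take a 10–20% amplitude reduction. A few degrees more probably changes extracellular amplitude by a few percent, partly because faster membrane currents offset the smaller action potential. That could inflate the percentages, but is unlikely to create the whole effect. I would save the waveforms and confirm that large spikes, well clear of threshold, also become less frequent.

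Urethane's spontaneous state changes could mimic one dip, but they would not stay locked to onset across shuffled powers and six rats, and the light-off runs cover this.

I would book the rig. With baselines recovering between cycles, you could conclude that 1,550 nm illumination reversibly and power-dependently suppresses local multi-unit activity, by about 15–30%, in anaesthetised rat somatosensory cortex. That is consistent with a thermal effect, although it would not identify the channels or cell types responsible, or establish long-term safety.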